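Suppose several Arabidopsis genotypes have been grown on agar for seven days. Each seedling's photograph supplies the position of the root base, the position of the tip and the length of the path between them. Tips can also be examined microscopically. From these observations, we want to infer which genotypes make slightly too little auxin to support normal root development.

A quick comparison of lengths could classify a deficient genotype as normal. The observed difference depends on both the mutation and the growth conditions, and no calculation recovers a defect that the seedling never expressed.

Begin, then, with a known weak case. The wei8 mutant has nearly normal root length on horizontal plates after three dark days or seven light days. Three dark days followed by four light days shorten its roots. On vertical plates, the same sequence severely disturbs gravitropism and causes meristems to degenerate. Increasing auxin production genetically partly relieves both defects, linking them to shortage. The reason for the amplification is unknown, so this premise is empirical.

Next, derive a measure of direction. A short root segment of length s, at angle θ from straight down, descends by s cos θ. Adding all segments gives the net descent D, while adding their lengths gives L. The vertical growth index D/L is therefore the length-weighted mean of cos θ. It equals one for straight descent and falls with wandering.

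The procedure follows from these points.

1. To test sensitivity, sow wild type and wei8 in line with the candidates on replicate plates, conventionally MS with 1% sucrose and about 1% agar.
2. To synchronize germination, give three days at 4°C and two hours of light.
3. To expose defects, keep plates vertical at about 22°C through three days of darkness and four of continuous light.
4. To quantify them, photograph undisturbed roots for L and D/L, then obtain meristem size and degeneration frequency by propidium iodide confocal imaging.
5. To establish their cause, use rescue or measure auxin under matching conditions.

Our premise rests chiefly on one laboratory's images of one mutant. If your controls barely differ, vary orientation and lighting until they separate, and report both settings. Even then, normal roots cannot exclude deficiency elsewhere in the plant.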